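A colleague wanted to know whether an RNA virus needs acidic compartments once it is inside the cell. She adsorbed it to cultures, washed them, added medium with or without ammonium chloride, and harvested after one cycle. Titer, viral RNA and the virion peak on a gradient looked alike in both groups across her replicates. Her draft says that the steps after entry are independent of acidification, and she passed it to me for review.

Data like these arise when acidity does not matter, but they can also arise when a drug-sensitive stage is hidden by long exposure. A dose that leaves final yield normal when present from the start can sharply reduce titer, RNA and capsids when first given during exponential growth. Her readouts and replicates all share one schedule, so their agreement cannot separate these cases. Before keeping that sentence, she needs to vary when the drug goes in.

1. Measure a synchronized, single-cycle growth curve and find the exponential rise.
2. Start the same dose in separate cultures just after adsorption, before the rise, halfway up, at its end and on the plateau. This is the decisive step. Keep additions close, because sensitivity can disappear within a sixth of the cycle. Match medium changes in controls and harvest together.
3. Calculate log10(treated/control) for titer and RNA at each start time. Sample at addition too, to tell halted accumulation from loss.
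4. Test entry by binding virus in the cold, warming briefly with drug and washing it out.
5. At any sensitive time, examine empty and full capsids on gradients, maturation cleavage on gels and replication sites by double-stranded RNA staining. Check viral protein synthesis and compare with a replication inhibitor before blaming assembly.
6. Measure vesicle pH in that window under both schedules, and repeat the additions with bafilomycin. Reacidification only under long exposure would suggest that the cells compensate.

The evidence for this reversal is narrow and its cause is unsettled, since a sudden pH shift could itself do damage. Her conclusion may survive, but only if the timed additions also do nothing despite verified neutralization. For now, the draft should say that final yield was unchanged under continuous treatment and that the requirement remains open.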